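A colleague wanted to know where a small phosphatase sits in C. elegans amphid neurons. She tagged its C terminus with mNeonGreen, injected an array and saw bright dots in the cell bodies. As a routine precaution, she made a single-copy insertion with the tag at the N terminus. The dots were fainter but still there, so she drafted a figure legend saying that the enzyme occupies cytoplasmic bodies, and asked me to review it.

Both constructs share a possible cause of the dots. Despite being monomeric in vitro, mNeonGreen alone can form largely immobile foci in these animals' neuronal cell bodies, prominently from arrays and more weakly from one copy. Her precautions could therefore preserve an artefact. She should image unfused mNeonGreen with matched promoter, expression, neurons and age, then rebuild the single-copy fusion with mEYFP (A206K), which by itself stays diffuse. Evidence on fusions is lacking, so these controls must decide. The legend needs dots that survive the swap, are absent with tag alone and agree with antibody staining.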